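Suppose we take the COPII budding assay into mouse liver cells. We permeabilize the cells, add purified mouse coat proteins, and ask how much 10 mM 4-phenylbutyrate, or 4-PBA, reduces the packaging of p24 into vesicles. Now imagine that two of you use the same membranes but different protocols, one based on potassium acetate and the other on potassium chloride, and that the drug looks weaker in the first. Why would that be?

Start with what we know. In human Sec24a crystals grown in 500 mM acetate, acetate occupies the B site. It sits on the very arginines that hold the carboxylates of p24 export signals and 4-PBA. A standard budding buffer supplies 110 to 160 mM acetate, more than ten times your drug dose.

So competition could explain our imagined result, but nobody should call it proven. Acetate may bind too weakly at these concentrations, and a difference between buffers could also be a general anion effect.

What do you do? Chloride supports budding and 4-PBA inhibition with Sec24d and CHO cells, although it has not been measured against acetate. You cannot assume that mouse proteins ignore acetate, so take the same route. Give the membranes their final wash, and run the reaction, in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Keep coat stocks in 500 mM NaCl. Match the sodium 4-PBA with 10 mM NaCl in controls, and correct p24 for vesicle yield. Report the drug's effect from those chloride reactions.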